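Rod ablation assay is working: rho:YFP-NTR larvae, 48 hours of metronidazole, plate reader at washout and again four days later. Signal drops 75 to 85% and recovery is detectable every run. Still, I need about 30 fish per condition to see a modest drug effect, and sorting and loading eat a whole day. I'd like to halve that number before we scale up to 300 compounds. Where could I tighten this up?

Your best bet is to track each larva and add a reading before ablation. Halving the fish requires about a 30% drop in standard deviation, and I'd look for it in this order:

- Fish differ in starting brightness and ablation depth. Keep one per well and model the final signal with baseline and washout readings as covariates, provided compounds go on afterwards. Avoid dividing by the small, noisy washout value. Use outcrossed fish for uniform copy number.
- Eye orientation changes the signal. Anaesthetise fully, use black U-bottom plates with equal volumes, and average three reads, shaking between them. If pigment masks the signal, use PTU or a roy background.
- Clutches and plates differ. Spread controls across every plate, include plate in the model, and limit evaporation.

To find what matters, read one plate three times, resettling the fish each time. Large swings within fish point to positioning, while stable rankings point to biological differences. Then subsample 15 fish per group from a pilot with your modest hit to estimate how often you'd detect it.

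If that falls short, screen at 12 to 15 fish with a lenient cutoff and retest the top 10 to 15% at 30. For sorting, crossing homozygotes to nontransgenic fish makes every larva a carrier, and the baseline read can flag dim ones.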